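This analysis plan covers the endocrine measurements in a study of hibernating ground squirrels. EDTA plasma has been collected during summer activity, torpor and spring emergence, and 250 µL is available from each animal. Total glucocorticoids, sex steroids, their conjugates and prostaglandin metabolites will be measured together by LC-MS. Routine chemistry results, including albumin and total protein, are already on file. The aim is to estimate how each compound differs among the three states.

**Rationale.** Plasma will be digested with proteinase K before protein removal. Direct precipitation can remove bound analytes too, and seasonal differences in binding could then pass for endocrine changes. Phosphoric acid will not be used, because it can depress recovery. Precipitation will be retained because cartridges alone can let through enough protein to foul the column.

**Preparation.** Each sample will be mixed with labeled standards (5 minutes, 4 °C). It will receive 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2 and be shaken vigorously (15 minutes, 37 °C). We will then add 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol, shake (10 minutes, 4 °C) and centrifuge (3,200 × g, 10 minutes, 4 °C).

A 375 µL portion of supernatant will be brought to about 25% methanol with 225 µL of water and loaded onto 10 mg of conditioned HLB. Wells will be washed with 500 µL of water followed by 500 µL of 5% acetonitrile, and eluted with 500 µL of acetonitrile.

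**Validation.** The approach rests on little evidence and may not transfer to squirrels. Spare plasma pools will therefore be processed with and without digestion at three spike levels. Recovery will equal 100 × pre-preparation spike area/(post-preparation spike area × 0.59), where 0.59 is the fraction carried forward. Spikes will be equal, native signal will be subtracted, and areas will remain unnormalized so that losses stay visible.

Added compounds may not mimic native binding, so endogenous yields will also be compared for each state. A digestion time course will establish the plateau, an enzyme blank will reveal interference, and reference plasma will test accuracy.

**Statistics.** Preparation order will be randomized. Log concentrations will be modeled on state, sex and batch, with false discovery rate control. No conclusions will be drawn about free hormone.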